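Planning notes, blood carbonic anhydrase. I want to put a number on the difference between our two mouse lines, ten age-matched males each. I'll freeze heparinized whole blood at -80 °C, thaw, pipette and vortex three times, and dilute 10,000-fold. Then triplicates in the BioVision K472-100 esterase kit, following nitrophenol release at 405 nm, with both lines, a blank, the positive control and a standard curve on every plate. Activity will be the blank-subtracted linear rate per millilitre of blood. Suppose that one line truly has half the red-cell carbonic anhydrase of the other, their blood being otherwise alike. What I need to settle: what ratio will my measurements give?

The ratio will come out between 0.5 and 1, probably well above 0.5, so I'll underestimate the difference.

Incomplete lysis is unlikely to be responsible. Freezing, thawing and a 10,000-fold dilution should release nearly all the enzyme and leave negligible debris, equally in both lines.

The plasma does matter. The kit measures ester hydrolysis, which carbonic anhydrase performs rather slowly, and mouse plasma is rich in carboxylesterase that readily cleaves nitrophenyl esters. Red cells contribute other esterases too. Dilution lowers these and carbonic anhydrase together, and the blank removes only spontaneous hydrolysis. Although both lines share this background, it adds to each rate and so does not cancel in a ratio.

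If C is the carbonic anhydrase rate in the higher line and B is the background, I'll measure (0.5C + B)/(C + B). For illustration, a background equal to C gives 0.75, and one three times C gives about 0.88. I can't predict the exact value without measuring B.

I'll therefore run every sample with and without saturating acetazolamide and compare only the inhibitor-sensitive rates. Washing the red cells before freezing will remove the plasma contribution and make that subtraction more precise, provided I keep track of the original blood volume. A pilot dilution series will establish where the inhibitor-sensitive rate is linear and comfortably above noise. Measured that way, the ratio should be close to 0.5.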